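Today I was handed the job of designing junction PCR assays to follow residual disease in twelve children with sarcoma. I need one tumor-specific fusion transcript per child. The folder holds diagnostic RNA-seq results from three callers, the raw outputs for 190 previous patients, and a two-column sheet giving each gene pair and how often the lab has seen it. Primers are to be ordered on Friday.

That sheet doesn't say who made the calls. One trigger-happy program could have inflated a real target's count, and I'd throw away a child's best marker. So I'll return to the raw outputs and preserve caller identity throughout. Candidates need two votes first. Only then will I ask what share of the 190 had two votes in one sample, rejecting pairs above a limit safely beyond our commonest driver's prevalence. A pair that only one program keeps reporting just loses that vote. I can't assume this works here, so I'll try confirmed cases, each excluded from the tally, before ordering.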